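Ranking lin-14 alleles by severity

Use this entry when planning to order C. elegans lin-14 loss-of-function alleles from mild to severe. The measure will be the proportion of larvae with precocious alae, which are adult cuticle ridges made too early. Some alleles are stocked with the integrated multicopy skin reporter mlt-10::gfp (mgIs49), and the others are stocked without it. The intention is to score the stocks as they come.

A quick ranking could mistake a severe allele for a mild one. In lin-42(ox461) nulls, mgIs49 lowers early alae from nearly all animals to about a quarter. Should that carry over to lin-14, the marked stocks would rank too mild.

1. Outcross each marked stock and recover mutant siblings with and without the reporter. Wild type cannot serve as the test, having no precocious alae.

2. Rear each pair together at 20°C on separate, lightly populated OP50 plates, keeping them fed to exclude starvation effects.

3. Inspect at least 20 per line at the third larval molt, enough to expose a big loss. Under differential interference contrast, tally absent, partial and complete alae.

4. Accept a marked stock if it matches its sibling for both any alae and complete alae. Otherwise, rank that allele by the unmarked line.

A new student asks, "Why would a reporter do that, and would knowing change these steps?"

The cause is unknown. Its extra promoter copies might tie up a factor needed for early alae, or GFP production in the skin might interfere. The sibling comparison detects the loss either way, so set up the outcrosses.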